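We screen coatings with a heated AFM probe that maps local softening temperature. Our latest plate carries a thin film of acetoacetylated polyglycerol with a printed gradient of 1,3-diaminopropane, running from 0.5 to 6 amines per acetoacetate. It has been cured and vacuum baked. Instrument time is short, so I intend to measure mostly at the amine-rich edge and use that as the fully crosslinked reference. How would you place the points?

Softening temperature responds to links between chains, and bound diamine need not provide any. In excess, singly attached 1,3-diaminopropane probably folds onto its own enamine, forming a six-membered aminal that links nothing and withstands vacuum baking, even in thin films. Your rich edge may therefore soften early despite stoichiometric nitrogen.

Concentrate your points between ratios of 1 and 2.5, add a few beyond, and take the maximum as your reference. Map a long ether diamine gradient too, expecting a plateau. Check swelling before calling any region well crosslinked.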